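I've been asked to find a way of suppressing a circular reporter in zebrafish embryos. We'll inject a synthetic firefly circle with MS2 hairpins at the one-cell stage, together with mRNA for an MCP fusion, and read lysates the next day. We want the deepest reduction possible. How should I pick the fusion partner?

Any shortlist I draw from annotations assumes that a recruited protein needs its normal substrate. Tethered proteins can work without it, probably through the company they keep. If I exclude everything that acts on RNA ends, I may lose my strongest options before injecting a single embryo.

In mammalian cells, CNOT7 and DCP1A each can reduce synthetic-circle output by over 90%, while the circle-decay protein YTHDF2 gives only about 40% on plasmid-made circles. Even catalytically dead CNOT7 represses. For fish this is only a lead, so I'll let measurements decide.

I'll inject CNOT7, DCP1A and YTHDF2 fusions into separate groups from one clutch, with Flag-MCP as baseline and a hairpin-free Renilla circle throughout. I'll keep whichever lowers firefly/Renilla most, provided that it leaves Renilla steady and spares a firefly circle without hairpins.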